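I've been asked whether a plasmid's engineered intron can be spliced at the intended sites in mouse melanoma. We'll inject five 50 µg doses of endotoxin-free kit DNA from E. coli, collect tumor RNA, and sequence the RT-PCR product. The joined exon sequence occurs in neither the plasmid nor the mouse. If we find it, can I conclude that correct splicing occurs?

Leftover plasmid is the standard worry in RT-PCR, but it lacks this junction. More interesting is that I'm attributing a result to one component of a biological preparation, where trace companions can imitate the real thing. Kidney fucosidase can make fucose-free sugar chains look fucosylated, probably through a stray enzyme.

Similarly, kit plasmid below 0.1 EU/ml can slow tumors, probably through an immunostimulant that Triton X-114 largely removes. A claim about growth or CpG would call for repurification.

To mislead me, though, the contaminant would have to produce my readout. These tumors may well become inflamed and grow more slowly, but the junction can only come from the plasmid's spliced transcript. I'll use the kit DNA as planned, and if the sequence matches, report that correct splicing occurs.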